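A treatment can wreck most of a specimen and spare the small feature that an assay detects. The detergent Empigen, for example, removes loosely attached proteins from RNA. One assembly, the exon junction complex, is clamped on so firmly that even a subunit held indirectly still recovers RNA.

Similarly, collagenase chops collagen into pieces that routine mass spectrometry searches overlook. Collagen IV nevertheless gives a leading signal from digested basement membranes, the thin sheets beneath tissues, probably because its end domains escape digestion.

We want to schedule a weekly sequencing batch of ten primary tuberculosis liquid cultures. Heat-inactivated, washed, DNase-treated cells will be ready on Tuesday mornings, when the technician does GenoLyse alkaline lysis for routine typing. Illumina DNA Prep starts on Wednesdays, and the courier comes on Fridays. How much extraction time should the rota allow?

Here too, an early step seems to disqualify material from a later assay, a judgement that often wastes good samples. Alkali takes the place of the detergent, and tagmentable double strands that of the bound complex. Writing off the lysate would add over eight hours of CTAB work weekly.

GenoLyse followed by purification can give comparable sequencing. No protective structure is known, however, and the result doesn't cover other reagents. Provisionally allow half a day, as the evidence is limited.

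1. Lyse for ten minutes at 95°C and clear by centrifugation.
2. Precipitate 190 µL with 19 µL of 3 M sodium acetate and 1 mL of cold ethanol for an hour at −20°C.
3. Pellet, wash, redissolve and clean with one volume of AMPure XP beads.
4. Add time for a 600 bp mycobacterial PCR. It flags Xpert buffer extracts, whose high yields conceal failure.
5. Fix the rota once a pilot, including low-yield cultures, shows adequate mapping and depth.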